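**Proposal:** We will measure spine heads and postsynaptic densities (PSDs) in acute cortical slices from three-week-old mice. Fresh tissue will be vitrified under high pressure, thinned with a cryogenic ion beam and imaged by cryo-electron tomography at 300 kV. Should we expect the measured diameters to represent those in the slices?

**Review:** Sizes taken from a single preparation invite caution, because chemical treatment can contract soft structures. Abrupt acidification shrinks even fixed nuclei, although the reason is unknown. With aldehyde immersion and conventional dehydration, spine heads can shrink while PSDs hold steady. Such material needs separate factors, initially ×1.22 for head diameter, ×1.81 for volume and ×1 for PSDs, checked locally because labs' findings vary.

That shrinkage requires chemical processing, however, and your tissue meets neither fixative nor dehydrating solvent. Its water stays in place throughout imaging. Once you allow for structures cut off by thinning, expect the diameters to represent the slices at the moment of freezing, and report both heads and PSDs without a shrinkage correction.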